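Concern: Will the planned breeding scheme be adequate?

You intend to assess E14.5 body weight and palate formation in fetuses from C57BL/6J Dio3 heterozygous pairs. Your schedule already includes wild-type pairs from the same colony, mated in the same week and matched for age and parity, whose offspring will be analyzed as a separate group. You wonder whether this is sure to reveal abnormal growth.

Response: With enough litters, expect it to reveal the weight deficit. At this age, every genotype in the intercross is similarly light, and some wild types have palate or heart defects, so siblings alone give false reassurance. Your additional pairs supply the missing baseline.

The design won't identify the cause. Altered thyroid hormone exposure is only a candidate, and residual breeder differences could contribute, so choose the heterozygotes' wild-type siblings as control parents. Keep the two wild-type groups apart, compare within litters and across crosses, and run the experiment.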